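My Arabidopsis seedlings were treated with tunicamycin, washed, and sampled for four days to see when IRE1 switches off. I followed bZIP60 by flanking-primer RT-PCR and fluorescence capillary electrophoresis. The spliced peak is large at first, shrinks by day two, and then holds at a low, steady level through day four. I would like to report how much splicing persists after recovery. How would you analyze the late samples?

A peak there arises both from spliced RNA and from a PCR artifact of unspliced bZIP60, probably caused by its double hairpin. As real splicing fades, the artifact remains and could explain your entire plateau. Measure that floor with genomic DNA replicates of similar unspliced input, amplified and run together with the time course. Subtract it, and call splicing persistent only beyond three standard deviations above the floor's mean. Should dilutions show that the unspliced peak saturates, replace percentages with copies per microgram, read from spliced RNA standards and corrected for that floor.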